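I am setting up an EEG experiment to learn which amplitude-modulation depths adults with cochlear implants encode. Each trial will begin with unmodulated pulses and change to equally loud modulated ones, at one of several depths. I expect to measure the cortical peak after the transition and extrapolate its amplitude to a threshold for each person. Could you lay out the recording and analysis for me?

Keep your trials, but modulate at 40 Hz and make the steady-state response your main measure. The transition peak usually disappears below full depth even where encoding persists, so extrapolation would give inflated or indeterminate thresholds. The steady-state response requires envelope locking and often survives at shallower depths. However, implant artifact shares its frequency and can test as significant.

1. Sample fast enough for each artifact to end before the next pulse. About 262 kHz suits monopolar stimulation at 900 pulses per second.

2. Use the mastoid opposite the implant, referenced to Cz, since same-side channels stay contaminated. Before filtering, interpolate linearly from 100 µs before each pulse onset to 900 µs after, adjusting for other pulse rates.

3. Establish that what remains is neural in every person. Record about five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. Regress unwrapped phase lag in degrees on frequency, and divide the slope by 360 to get seconds. Neural activity gives 30–50 ms, and artifact gives nearly zero. Phase should also agree across depths without sticking at 0° or 180°. List contaminated participants as unmeasurable.

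4. Cut about 200 two-second modulated segments per depth, each containing whole cycles. Reject the 5% with the largest peak-to-peak amplitudes and compute the remaining N complex Fourier coefficients at 40 Hz.

5. From their real and imaginary parts, obtain the mean vector m and covariance S. Calculate T² = N·mᵀS⁻¹m and F = (N−2)T²/[2(N−1)], with 2 and N−2 degrees of freedom. Accept p < 0.05, and check that random halves agree.

6. Give the shallowest significant depth as an upper bound on encoding threshold, with the noise, SD/√N. Flag failures at deeper modulations. Do not extrapolate these amplitudes either, because they grow little with depth.

Absence does not prove a lack of encoding, and some users have clear transition peaks despite weak steady-state responses. Support is thin beyond one manufacturer, one apical electrode and depths of at least 25%. Collect behavioral thresholds before making claims about perception.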